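Oiling the rim of a tiny hole is meant to help an artificial membrane seal across it for electrical recording. A mixture containing silicone oil does this well for pure lipid. Give a lipid-polymer blend the same treatment and it can leak, possibly because of lingering oil, though it seals with hexadecane alone.

Glutathione is also meant to help, when added to a screen of fungal glutathione transferases. Some do cut the test ester faster, but others drop out of sight, probably because glutathione gets in the ester's way. Both times, a default that is good for one candidate makes another look broken.

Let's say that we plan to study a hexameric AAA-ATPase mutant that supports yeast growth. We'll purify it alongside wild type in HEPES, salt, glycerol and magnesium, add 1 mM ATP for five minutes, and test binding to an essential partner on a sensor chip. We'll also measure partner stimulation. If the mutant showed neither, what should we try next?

Those two failures would both descend from one default preparation, which need not suit mutant and wild type equally. Our mutant stands where the blend or the silenced enzyme stood, and the default is buffer without nucleotide. We might announce that cells can live without the interaction, when we had merely lost it on the way to the assay.

The oil is the closer comparison, because it enters during preparation. Glutathione can be varied in the assay well, but the effect of purification nucleotide survives a short spell in ATP. In one enzyme, for reasons still unknown, including ADP throughout can recover a mutant's binding and stimulation, and can also reveal defects in seemingly normal mutants.

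So go back to the cells. Divide both mutant and wild type before lysis, and purify each with and without 1 mM ADP, right through the last column. Repeat both assays at equal final ADP, comparing like preparations. If binding returns, report that the mutant binds when purified with ADP and fails to when purified without nucleotide.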